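# Clearing West Nile virus RNA from vesicle preparations with heat and RNase

Heating medium from infected cells at 56°C with RNase A present, before precipitating extracellular vesicles, makes viral RNA in the pellet undetectable by endpoint RT-PCR. Heat alone removes detectable infectivity but leaves traces of viral RNA. This holds for at least one West Nile virus strain in medium from human A549 cells, harvested a day after infection at a multiplicity of 1. Precipitating untreated medium, or trusting a negative plaque assay after heating, leaves viral RNA that you could mistake for vesicle cargo.

By default, add RNase A to clarified medium at 1 U/mL and heat at 56°C for 30 minutes before precipitating with ExoQuick-TC. Workable spins are 5,000 × g for 1 hour to clarify and 3,000 × g for 15 minutes after heating, both at 4°C. Heating for 1 hour is workable but is not known to be better. Treat mock and other virus-free samples identically, and confirm inactivation by plaque assay before relaxing containment.

Treated pellets contain intact-looking vesicles of about 100 nm, exosome markers and sequenceable host RNA, including miRNA and mRNA. How much of the original vesicle population and cargo survives is unknown, and matched controls cannot reveal losses shared by every sample.

The viral RNA left by heat alone is accessible to RNase during heating. The likely explanation for the overall clearance is that heat opens virions while vesicles better withstand it and shield their RNA. Alternatively, virions could clump and be spun out, or many vesicles could leak as well.

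To check your own system, split one infected harvest and give both halves RNase. Heat one and hold the other, which remains infectious, at 37°C. Process them identically, add spike-in RNA at lysis for normalisation, and run RT-qPCR for viral RNA and two or three host vesicle RNAs. If viral RNA is detectable only in the unheated half and host RNA is similar in both, keep the method. If heating leaves viral RNA, or lowers host RNA sharply or unevenly, try gradient or antibody separation instead.

Clearance is unproven for other strains, flaviviruses, cell types and higher-titre harvests, so run the check first in those cases. Langat and hepatitis C virus RNA reportedly travels inside vesicles, where it could escape digestion. For West Nile virus in A549 cells, start with heat and RNase together, and accept a preparation only when its viral RNA assay is negative.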